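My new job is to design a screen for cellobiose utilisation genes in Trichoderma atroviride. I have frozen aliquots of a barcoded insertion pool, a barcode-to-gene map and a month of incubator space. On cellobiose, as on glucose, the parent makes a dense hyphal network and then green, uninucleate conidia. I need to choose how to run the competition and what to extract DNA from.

A network is an awkward thing to take a census of. Barcode competitions assume a crowd of separate units, stirred so that no individual's history counts for much. If the units grow into one another, whichever happened to get going first may be overrepresented regardless of its genes.

In a flask, my germlings would do just that kind of growing, which probably explains why submerged biomass gives replicate correlations of roughly 0.1 in this species. I'd spend the month chasing false cellobiose defects and overlooking modest real ones. Sporulation would put the nuclei back into units I can stir.

So I'll inoculate agar with conidia and harvest their conidial offspring, planning on a correlation near 0.6. First I'll revive the pool on rich agar with amino acids, nucleobases and vitamins. The fresh spores get divided among a reference tube, 1% cellobiose minimal plates and 1% glucose plates, the last to weed out mutants that sporulate poorly everywhere. After about 84 hours at 28 °C, I'll mix each replicate's new spores and extract. Since support for the method is limited, I'll check replicate correlations and known pathway mutants before scaling up.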